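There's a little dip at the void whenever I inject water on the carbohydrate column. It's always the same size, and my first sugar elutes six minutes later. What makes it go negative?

The water is briefly diluting your eluent, and the dip is normal. Assuming you're using pulsed amperometric detection, the hydroxide gives a steady background signal at the gold electrode, which autozero sets to zero. Water passes through the column unretained, so when it reaches the cell, the hydroxide concentration falls and the signal drops below that baseline until normal eluent returns. A difference in dissolved oxygen can contribute too. Refractive index detectors show a similar dip when water has a lower refractive index than the mobile phase.

It's always the same size because you're injecting the same volume into the same eluent. With your first sugar six minutes later, there's nothing to fix. Just inhibit integration until the baseline has recovered, so the software doesn't anchor a peak baseline at the bottom of the dip.

If you'd like to confirm it, inject some of your starting eluent, and the dip should shrink or disappear. Keep making your standards and samples in water, though, because reducing sugars isomerize and degrade while standing in hydroxide.

The dip is also a handy void marker, so note its time. If it starts arriving later along with your sugars, check for a leak or low flow. If it stays put while the sugars come earlier, suspect carbonate buildup, and make fresh eluent and wash the column.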